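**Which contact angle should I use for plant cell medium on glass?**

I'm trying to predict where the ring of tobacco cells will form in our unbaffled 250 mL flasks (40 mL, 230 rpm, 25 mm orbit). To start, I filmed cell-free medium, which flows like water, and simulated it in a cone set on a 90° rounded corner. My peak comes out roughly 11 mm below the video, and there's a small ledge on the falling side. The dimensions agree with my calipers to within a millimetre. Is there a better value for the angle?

**Best answer:** Fix the corner first, because contact angle and surface tension hardly shift this curve. Your 90° arc meets the cone at a kink. Despite the tiny offset, that can cost flowing liquid up to roughly 15 mm of height and produce a ledge level with the joint.

Make them tangent by continuing the arc to 90° + α, with α the cone's tilt from vertical. Join at height r(1 + sin α) and radius R − r(1 − cos α), using corner radius r and maximum inner radius R. Most of the gap should close, but rerun to confirm, since the amount at your settings is uncertain.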